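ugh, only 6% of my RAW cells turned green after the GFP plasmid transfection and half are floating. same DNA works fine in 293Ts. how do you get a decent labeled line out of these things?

I'd switch to lentivirus. RAW 264.7 cells are notoriously hard to transfect, and they sense both plasmid DNA and endotoxin, so a prep that suits 293Ts can easily activate or kill them.

1. Choose a vector with GFP under EF1α and a puromycin marker. CMV tends to silence in these cells.
2. Package it in your 293Ts under your lentiviral biosafety approval. Collect supernatant at 48 and 72 hours and pass it through a 0.45 µm PES filter. Concentrating it helps, as RAWs need more virus than 293Ts.
3. Transduce low-passage cells at 30 to 40% confluence, trying MOIs of about 5, 10 and 20 with 4 to 8 µg/mL polybrene. Spin at 800 × g for 60 minutes and change the medium by the next morning.
4. Start puromycin after 48 to 72 hours. Usually 2 to 5 µg/mL works, but run a kill curve and keep an untransduced control.
5. Expand the survivors, sort for moderately bright cells if expression is uneven, and freeze plenty early. Keep a pool, because individual RAW clones can behave quite differently.

If virus isn't an option, electroporate a PiggyBac or Sleeping Beauty GFP vector with its transposase, then select. Use endotoxin-free DNA and the instrument's RAW 264.7 program, and get the cells straight into warm medium afterward.

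Your current plasmid can also work if it carries a mammalian selection marker, though integration is rare and you should expect several weeks of selection and sorting. Reprep it endotoxin-free, try half as much DNA and reagent, and change the medium after four to six hours. A reagent-only well will show whether the reagent itself is killing them. Check the floaters with trypan blue too, since RAWs can detach while still alive.

Before relying on the line, confirm that GFP holds for a couple of weeks without selection and that the cells match the parental line in your assay.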